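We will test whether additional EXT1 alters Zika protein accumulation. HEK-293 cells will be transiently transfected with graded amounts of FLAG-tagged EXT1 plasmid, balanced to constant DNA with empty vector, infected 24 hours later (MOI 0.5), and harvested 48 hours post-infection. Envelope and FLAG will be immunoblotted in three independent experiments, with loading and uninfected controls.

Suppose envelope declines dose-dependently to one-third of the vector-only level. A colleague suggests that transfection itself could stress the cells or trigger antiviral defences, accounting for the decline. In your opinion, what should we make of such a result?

If this result misled me despite clean controls, where would the error have entered? I would start with the colleague's suggestion, since transfection reagent and plasmid DNA can stress cells. But every well, including the vector-only baseline, receives the same total DNA and presumably the same reagent. That stress could lower infection throughout, but it would not produce a decline that tracks the EXT1 share of the mixture. HEK-293 cells also respond weakly to cytosolic DNA. A dirtier EXT1 preparation could break the symmetry, but that is unlikely with similarly purified plasmids.

What the empty vector cannot match is the burden of making the protein. EXT1 is a membrane protein that passes through the endoplasmic reticulum, where Zika replicates and folds its envelope. Excess EXT1 might therefore interfere through folding stress or cell loss, and equal loading could conceal a thinner monolayer. To explain the whole result, however, this burden would have to remove two-thirds of the envelope per unit of cell protein. HEK-293 cells generally tolerate membrane protein expression well, and serious toxicity would probably show as detachment, poor protein yield or faltering FLAG expression. Milder stress could be amplified over successive infection rounds, so I cannot exclude a contribution, but nothing here points to it as the main cause. An unrelated Golgi membrane protein expressed at similar levels would test that specificity.

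I would take the result as good evidence that additional EXT1 reduces Zika envelope accumulation in these cells, by about threefold at the highest dose. Transfection itself is a poor explanation because it is already held constant. The blot does not tell me whether entry, replication, spread or protein stability is affected, or whether normal amounts of EXT1 restrict the virus. Those are follow-up questions, and the observed effect stands without them.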